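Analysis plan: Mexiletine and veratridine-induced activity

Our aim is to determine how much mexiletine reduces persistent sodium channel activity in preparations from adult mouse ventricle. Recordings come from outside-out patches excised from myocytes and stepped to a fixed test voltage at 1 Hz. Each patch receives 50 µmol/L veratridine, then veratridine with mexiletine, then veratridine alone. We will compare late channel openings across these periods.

The planned concentration will be retained. Titration from nanomolar levels is needed in intact, paced myocytes, where sodium can build up with each beat and cause irreversible calcium overload. An excised patch has an imposed voltage and no cytoplasm to load, so channel-level potency is the appropriate guide.

For each patch, we will integrate leak-subtracted current over a fixed late window and average across sweeps. Inhibition will be 1 − (late charge with mexiletine)/(late charge with veratridine alone). Recovery during the final period will serve as the check for rundown.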